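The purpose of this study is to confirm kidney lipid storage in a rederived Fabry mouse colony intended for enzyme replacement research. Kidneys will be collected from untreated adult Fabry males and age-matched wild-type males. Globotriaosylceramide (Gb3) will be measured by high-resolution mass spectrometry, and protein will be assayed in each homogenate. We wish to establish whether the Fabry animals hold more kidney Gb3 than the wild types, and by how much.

The primary endpoint will be total kidney Gb3 per milligram of protein.

That total needs care when it is used to judge enzyme treatment. In male Fabry mice, eight weeks of α-galactosidase A at 0.3 to 1 mg/kg lowers non-hydroxylated kidney Gb3 and leaves the hydroxylated forms essentially unchanged, so equal totals do not show that treatments are equivalent. No animal in this study is treated. The question concerns how much Gb3 is present, and every form contributes to that amount, however it would respond to enzyme.

The analysis will proceed as follows.

1. The same amount of internal standard will be added to each homogenate before extraction, and both genotypes will be processed together.
2. Positive-ion spectra will be recorded over m/z 750–1600. Protonated Gb3 species, including hydroxylated ones, will be identified with a tolerance of 2 ppm.
3. Each species will be quantified against the internal standard and normalized to the protein content of its sample.
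4. All species will be added to give a single value for each mouse. The mouse will be the unit of analysis.
5. Individual values will be plotted by genotype. Healthy kidney contains Gb3, so storage will be judged as an excess over the wild-type level.
6. The Fabry mean will be divided by the wild-type mean, and this ratio will be reported with its confidence interval and the absolute amounts in both groups.

No separate comparison of hydroxylation classes is needed for this objective. If total Gb3 is higher in the Fabry males, with the interval for the ratio lying above one, we will accept that the colony shows kidney storage.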